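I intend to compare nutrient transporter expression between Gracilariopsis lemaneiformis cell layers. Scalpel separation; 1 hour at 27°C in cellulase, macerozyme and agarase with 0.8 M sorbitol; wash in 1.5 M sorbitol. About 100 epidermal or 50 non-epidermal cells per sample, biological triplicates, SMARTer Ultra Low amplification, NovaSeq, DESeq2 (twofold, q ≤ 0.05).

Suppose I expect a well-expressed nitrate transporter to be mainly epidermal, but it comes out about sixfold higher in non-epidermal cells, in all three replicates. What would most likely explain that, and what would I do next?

Digestion frees cells from their walls, and sequencing then measures each transcript relative to the rest of that sample's RNA. DESeq2 normalisation absorbs the overall difference in RNA yield between small epidermal and large inner cells. Amplification noise mainly affects rare transcripts, and imperfect scalpel separation would shrink a difference without reversing it.

Could an hour in enzymes and sorbitol have created the result? Both fractions get the same treatment, so a shared stress response largely cancels. It would take a strongly layer-specific response to turn epidermal enrichment into a sixfold excess the other way, which is possible but less likely than my prediction being wrong.

The likeliest explanation is that this transcript really is enriched in non-epidermal cells. They may take up nitrate from the cell wall space or store it, while another family member handles uptake at the surface.

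Next I would check the transporter's family and likely membrane location, compare its paralogues and nitrate reductase across layers, and localise the transcript by in situ hybridisation in promptly fixed thallus.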